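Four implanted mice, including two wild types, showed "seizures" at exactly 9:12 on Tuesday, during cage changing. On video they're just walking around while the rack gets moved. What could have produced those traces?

Almost certainly artifact from moving the rack. Simultaneous onset in four normally behaving mice, including wild types, points to a shared source:

1. Swinging tethers and jostled connectors are likeliest, producing large, sometimes rhythmic or clipped deflections. Secure the cables and reseat the plugs.
2. A disturbed ground or nearby power cord adds 50 or 60 Hz hum. Tighten the ground and separate power and signal cables.
3. Static from handling cages causes abrupt spikes with slow recovery. Ground the rack and touch it before handling.

Expand and overlay the traces. Coincident deflections without frequency evolution or postictal suppression support artifact. To confirm, move the rack while recording, ideally with a 10 kΩ resistor replacing one mouse. Exclude that interval for every animal on the rack, and log future cage changes.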